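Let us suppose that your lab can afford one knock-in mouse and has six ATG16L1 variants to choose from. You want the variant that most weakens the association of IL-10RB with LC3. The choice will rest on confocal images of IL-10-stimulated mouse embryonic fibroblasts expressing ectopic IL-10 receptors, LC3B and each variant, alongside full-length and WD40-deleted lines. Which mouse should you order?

That expensive decision depends on how you treat the cells before you image them. With IL-10 alone, even full-length ATG16L1 gives barely any overlap, so your apparent winner could easily be picked by noise. Pretreat all eight lines with bafilomycin A1, which raises full-length overlap to a substantial level and leaves the deletion lower.

Try 75–100 nM for an hour or two, and then 50 ng/ml IL-10 for 30 minutes with the drug left in. Those conditions are a starting point, so adjust them until the controls separate.

Your measurement is each cell's LC3-positive share of receptor vesicles. Put a shifted-channel estimate of chance next to it, and the total vesicle count, since a variant might reduce early vesicles as the deletion does. You also need drug-only cells. If they contain just as many LC3-positive receptor vesicles, you cannot call the overlap a response to IL-10.

Now compute variant minus deletion, divided by full-length minus deletion. Order the mouse for the variant that scores reproducibly lowest, and state in the proposal that you selected it on overlap under bafilomycin.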